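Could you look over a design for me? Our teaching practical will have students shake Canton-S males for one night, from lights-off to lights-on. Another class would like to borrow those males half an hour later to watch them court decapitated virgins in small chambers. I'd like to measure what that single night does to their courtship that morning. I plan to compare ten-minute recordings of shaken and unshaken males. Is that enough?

Yes, it is. Overnight shaking misleads when people use it to judge sleep loss in general, because it largely spares morning courtship while sixteen hours severely impairs it. Your question concerns that one night, so the practical's own schedule is the correct treatment, and extending it would answer something else. Expect roughly normal courtship. Assign males at random, shake one set from lights-off to lights-on, and record both sets together thirty minutes afterward. Score the videos blind, and give the other class the difference in time spent courting.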